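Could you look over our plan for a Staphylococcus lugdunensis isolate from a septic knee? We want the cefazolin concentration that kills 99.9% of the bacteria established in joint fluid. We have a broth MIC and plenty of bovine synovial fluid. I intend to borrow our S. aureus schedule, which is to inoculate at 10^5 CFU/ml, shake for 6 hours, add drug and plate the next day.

Recalibrate that wait first, because it determines what size of aggregate meets the drug. S. aureus reaches 5–30 µm in roughly 6 hours and clumps visibly by roughly 9. S. lugdunensis may stay smaller, though evidence is sparse and labs disagree even about S. aureus.

1. If any aspirate remains, examine all of it for clumps. Measure aggregate widths by SYTO 9 confocal imaging to set your microscopic target.
2. Pilot your isolate and fluid lot in the assay plate at 37°C and 200 rpm, imaging at perhaps 2, 4, 6, 9 and 24 hours.
3. Treat one plate at the target size and another when clumps become visible, if they do. Add an equal volume of double-strength cefazolin in synovial fluid.
4. Count parallel wells at dosing and treated wells 24 hours later. Before plating, bath-sonicate for 5 minutes and digest with proteinase K (100 µg/ml, 37°C, 30 minutes).

Give the killing concentration separately for each size. Joint fluid can hold both, and one result may not predict the other.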